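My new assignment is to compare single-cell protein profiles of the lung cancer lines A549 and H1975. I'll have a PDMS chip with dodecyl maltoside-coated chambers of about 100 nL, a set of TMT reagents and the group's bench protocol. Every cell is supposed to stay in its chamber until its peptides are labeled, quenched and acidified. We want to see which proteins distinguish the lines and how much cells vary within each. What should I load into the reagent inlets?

I need Tris at the quench inlet. The usual bench choice, hydroxylamine, gives bubbles and dark channels when formic acid joins it inside PDMS, and bubbles can shift a cell's digest or choke the flow.

My sequence will be an hour of TMT in 100 mM TEAB and 10% acetonitrile, then 20 nL of 200 mM Tris to consume spare reagent. That gets its own full hour, since chip mixing can be sluggish. Afterward I'll add 10% formic acid to 5% final and hold for 55 minutes at 40 °C.

Why does hydroxylamine misbehave here? Possibly acid decomposes it, giving off gas and disrupting the polymer, though the dark appearance could also be tiny bubbles scattering light in undamaged PDMS. Carbon dioxide from TEAB is a tempting suspect, but switching to Tris prevents the trouble with TEAB and acid still there. My choice doesn't depend on settling the mechanism. Both cell lines get Tris.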